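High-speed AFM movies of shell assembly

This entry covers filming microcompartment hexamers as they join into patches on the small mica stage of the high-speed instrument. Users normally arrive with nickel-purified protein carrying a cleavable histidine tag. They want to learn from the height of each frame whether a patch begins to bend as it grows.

1. Leave the tag and linker attached, because they probably suspend the patch loosely enough for it to bend.
2. Fill the chamber with pH 6.5 MES lacking divalent cations, so that partly charged histidines grip the negative mica.
3. If frames stay empty, try pH 6.0 first. Cleaved protein may bind only with magnesium and heavier loading, which can flatten patches at any frame rate.
4. Confirm that patches stand slightly taller than the protein itself. Tethering has been explored in few proteins, so check yours.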